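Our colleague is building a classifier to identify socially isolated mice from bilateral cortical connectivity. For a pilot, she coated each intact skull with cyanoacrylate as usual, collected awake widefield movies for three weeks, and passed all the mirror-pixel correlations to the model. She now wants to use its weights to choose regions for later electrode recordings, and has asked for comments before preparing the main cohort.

Those weights could reflect the glue. Self-setting coatings, including methacrylate, often leave irreversible blind spots that corrupt correlations on both sides. She should mask any such spots and their reflections, then retrain. For new animals, I recommend NOA61 beneath a coverslip, because she can work out every bubble before protecting the eyes and hardening it with UV. Pretreatment is unnecessary: EDTA yields no detectable extra vessel detail, and urea/detergent transparency seldom lasts. Reports from different laboratories conflict, so she should track obscured area weekly in a few windows before committing the cohort.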